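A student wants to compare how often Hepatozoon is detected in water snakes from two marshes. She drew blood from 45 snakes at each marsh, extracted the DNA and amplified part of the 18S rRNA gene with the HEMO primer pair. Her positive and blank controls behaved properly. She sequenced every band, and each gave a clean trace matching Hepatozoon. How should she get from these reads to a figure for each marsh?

A sequencing trace arises in two stages: primers copy the templates they fit, and the sequencer reports the dominant product. A parasite can therefore vanish from the trace if the primers prefer another template in the tube.

That happens with HepF300/HepR900. Although designed for Hepatozoon, they favor the eimeriorinids Schellackia and Lankesterella in mixed infections. A clean eimeriorinid read then leaves Hepatozoon unknown until a hemogregarine-specific PCR, melt-curve qPCR or positive smear settles it. With P positives and U unresolved animals among N, the count lies between P and P + U, so detected prevalence runs from P/N to (P + U)/N.

This student used the HEMO pair, which is hemogregarine-specific, and all her products were Hepatozoon. No favored eimeriorinid product took over, so U = 0 and both bounds equal P/N.

She should simply divide each marsh's positives by 45 and compare the proportions as usual. No retest for masking is needed. The figures describe prevalence detected by conventional PCR, which can miss light infections.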